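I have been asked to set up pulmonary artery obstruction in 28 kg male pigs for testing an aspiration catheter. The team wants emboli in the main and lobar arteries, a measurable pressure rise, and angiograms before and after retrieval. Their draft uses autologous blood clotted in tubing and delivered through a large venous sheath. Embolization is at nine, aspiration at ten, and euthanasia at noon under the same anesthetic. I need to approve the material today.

My first question is whether the obstruction will last until we measure it. Clot disappoints when pigs must remain severely hypertensive for weeks, because they dissolve it. For that job I would flush in 15 cm strands of size 0 silk individually over three weekly sessions, to leave persistent proximal plugs.

Here, retrieval comes one hour after embolization, and everything ends by noon. Natural lysis will not clear bulky clots in that hour. The catheter is also meant to remove fresh thrombus, so autologous clot is the right material, and I will approve it.

I will keep tubing diameter and clotting time the same for every animal. After recording baseline pulmonary pressure, systemic pressure and cardiac output, we will give clot in increments until angiography shows the intended obstruction, stopping if the circulation becomes unstable. We will repeat the measurements immediately before and after aspiration with ventilation unchanged. At necropsy I will look for residual clot and vessel injury. The draft can go ahead as written.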